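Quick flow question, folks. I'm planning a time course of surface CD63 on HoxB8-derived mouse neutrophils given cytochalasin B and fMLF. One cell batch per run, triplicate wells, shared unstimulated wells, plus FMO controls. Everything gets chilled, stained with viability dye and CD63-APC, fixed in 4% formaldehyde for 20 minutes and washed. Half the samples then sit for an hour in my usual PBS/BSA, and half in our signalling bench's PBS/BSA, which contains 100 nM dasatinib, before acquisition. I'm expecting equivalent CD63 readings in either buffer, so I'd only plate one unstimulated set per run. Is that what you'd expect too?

Dasatinib catches my eye because 100 nM is enough to inhibit Src-family kinases, which contribute to neutrophil degranulation in response to fMLF. If it were present before or during stimulation, I would expect that it could reduce surface CD63, and I would not treat these buffers as interchangeable.

That concern comes from living cells, though, where kinases are signalling and granules can still fuse with the plasma membrane. These cells meet the drug only after stimulation, chilling, staining, 20 minutes in 4% formaldehyde and a wash. By then, exocytosis and endocytosis have stopped, and the antibody is already bound and fixed in place. Even if some internal CD63 became accessible afterwards, the free antibody has been washed away. Kinase inhibition has no remaining process through which to change the reading.

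Could the compound affect the measurement directly? Dasatinib absorbs mainly in the ultraviolet, far from the red excitation and emission of APC, and 100 nM is much too dilute for appreciable absorption or collisional quenching. Solvent carried over from an ordinary stock would be a trace. I also see no plausible reason for it to strip a bound antibody. Any gradual change in APC signal or scatter after fixation should affect both halves alike, since both wait an hour in PBS/BSA.

Sharing unstimulated wells is valid when the samples have the same baseline biology and the same handling up to the point where the signal is set. HoxB8-derived neutrophils can vary in maturity and resting CD63 between differentiations, but each run uses one batch and has its own unstimulated set. The buffer split comes after that baseline has been fixed, so a second set would measure the same thing again. The triplicates show well-to-well variation, and the FMOs support the gating.

I would expect equivalent CD63 readings too. Go ahead with one unstimulated set per run.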